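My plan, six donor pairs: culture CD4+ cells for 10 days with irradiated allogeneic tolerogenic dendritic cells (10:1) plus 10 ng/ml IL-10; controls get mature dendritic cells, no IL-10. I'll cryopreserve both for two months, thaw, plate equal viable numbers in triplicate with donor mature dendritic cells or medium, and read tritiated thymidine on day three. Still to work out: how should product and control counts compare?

I start with what each culture should have become. Ten days with tolerogenic dendritic cells and IL-10 should leave the alloreactive CD4+ cells hyporesponsive and enriched for Tr1-like regulatory cells. Mature dendritic cells should instead prime and expand alloreactive effectors. On meeting mature dendritic cells from the original stimulator donor, the controls should mount a brisk secondary response, which day three is well suited to detect.

Could freezing erase that contrast? Thawing kills some cells, and it might preferentially remove regulatory cells or disturb anergy. But both arms are frozen alike, and plating equal viable numbers corrects for most of the loss. To close the gap, freezing would have to cripple the control effectors or restore strong responsiveness to the product. Even losing some regulatory cells wouldn't give the product the expanded effector population that the controls have. Properly cryopreserved cells are essentially inactive during two months of storage, and the plan includes no IL-2 expansion that might reverse anergy. I'd expect some effect on absolute counts, with the difference preserved.

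I also ask whether low product counts could simply reflect cells dying after plating. That would require severe delayed death in one arm only, which I have no particular reason to expect if post-thaw viabilities are similar.

So I expect product counts to be well below control counts after donor restimulation, as a rough estimate a third of control or less, with the size varying among the six pairs. Medium-only counts should be low in both arms, and the stimulated product may still sit somewhat above its baseline. For each pair, I'd subtract the respective medium counts and express the product response as a percentage of control. That will measure the donor hyporesponsiveness retained by the thawed product.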